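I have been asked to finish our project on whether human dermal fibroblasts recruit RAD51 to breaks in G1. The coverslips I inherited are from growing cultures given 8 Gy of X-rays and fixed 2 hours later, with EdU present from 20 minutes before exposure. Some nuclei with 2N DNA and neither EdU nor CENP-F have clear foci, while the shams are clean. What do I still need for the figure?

I believe these cells were in G1 when fixed, but where were they when irradiated? A G2 or mitotic cell would take up no EdU, and if it divided, I would count two damaged G1 daughters. I cannot trust the checkpoint to stop them all, even at 8 Gy. More repeats would just reproduce the ambiguity.

So I need a run with division blocked. I will set up sham and irradiated cultures, each with vehicle or 50 ng/mL nocodazole, present from 1 hour before exposure until fixation. Drug-treated shams should collect mitoses without anaphases or telophases. I will keep the EdU, reject labeled, mitotic and 4N cells, and score about 200 G1 nuclei per set in each of three experiments, subtracting the matching sham.

If the response vanishes in nocodazole, it was probably inherited through division. If it holds, I can argue for recruitment in G1, though not completed recombination. A partial fall suggests both. I must also see foci in drug-treated, irradiated S/G2 cells, or a loss could simply mean that nocodazole suppresses recruitment.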